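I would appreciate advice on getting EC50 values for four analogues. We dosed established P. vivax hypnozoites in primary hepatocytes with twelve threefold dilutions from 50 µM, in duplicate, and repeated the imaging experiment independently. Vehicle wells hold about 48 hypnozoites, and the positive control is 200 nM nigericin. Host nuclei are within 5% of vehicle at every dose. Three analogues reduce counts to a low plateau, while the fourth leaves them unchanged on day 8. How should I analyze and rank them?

Most people would normalize to the controls and fit an ordinary sigmoid through all the points, and that is correct here.

The time to hesitate is when high doses injure the hepatocytes. Damaged parasites may then go uncleared, making counts climb again and hiding activity that a lower dose would reveal. Your nuclei stay at vehicle levels throughout both runs, so there is no sign of that problem and no reason to trim the top doses.

Calculate inhibition as 100 × (vehicle − test)/(vehicle − nigericin). Fit a four-parameter logistic curve to each of the three responding analogues, using all twelve concentrations. Report EC50 and maximum inhibition for each run, then rank them, treating differences smaller than the variation between runs as ties. Give the concentration causing 20% nuclei loss as greater than 50 µM.

Record the fourth analogue as inactive at day 8 up to 50 µM. Further dilution is unnecessary. A readout at days 12–20 is worthwhile only if you suspect it clears parasites slowly, as primaquine does.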